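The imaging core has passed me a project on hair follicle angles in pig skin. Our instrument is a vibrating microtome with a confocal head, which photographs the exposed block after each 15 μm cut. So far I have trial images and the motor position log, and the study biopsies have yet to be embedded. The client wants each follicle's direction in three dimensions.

Normally I would stack block-face images as acquired, but imaging before cutting doesn't ensure that they line up. The block might creep without the motors recording it, and stitching can add offsets. Small steps in one direction would add a false slant to the follicles. Registering skin to skin would erase their real slant as well.

The few hundred microns of possible drift is a figure from one two-photon system, so I must measure our confocal's own. I'll cast the biopsies with 90 μm fluorescent agarose spheres, a few hundred per image. However a sphere is oriented, its successive cross-sections are centred above one another.

I'll locate those centres by radial profile fitting and connect nearest neighbours across cuts. For every pair, the residual is the observed displacement minus the difference between the two planes' offsets. I'll divide each squared residual by the summed centre variances and minimise the total, separately for x and y, with one plane fixed. Once the offsets are subtracted and held-out spheres stack vertically, I can measure follicles.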